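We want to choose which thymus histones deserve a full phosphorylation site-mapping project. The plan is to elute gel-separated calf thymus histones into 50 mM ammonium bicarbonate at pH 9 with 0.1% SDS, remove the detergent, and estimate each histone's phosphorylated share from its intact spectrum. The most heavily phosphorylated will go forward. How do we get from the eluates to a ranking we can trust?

The usual approach is to precipitate with acetone and read the spectrum as a picture of the eluate, but this assumes that the cleanup returns every histone unchanged.

Consider how a peak arises. Its intensity is roughly the starting amount multiplied by recovery and instrument response. Its position is the protein's mass plus anything acquired during handling. The phosphorylated share is the summed intensity at +80 Da, +160 Da and so on, divided by the total for that histone. Recovery cancels if it is similar for that histone's forms, but only if some protein is detected.

For calf thymus histones dissolved in this buffer, acetone breaks both parts of the calculation. H1 becomes undetectable, so it cannot be ranked. Satellites also appear at +98 Da, and counting them as phosphorylation inflates the share. They probably reflect chemical modification by acetone, though they might be noncovalent sulfate or phosphate. The basis for all this is narrow and qualitative, and it has not been confirmed for actual eluates.

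The calculation therefore needs a cleanup that keeps H1 without adding peaks. Trichloroacetic acid (TCA) does so and works on eluates, returning about half or more of the protein.

1. Add 33 µL of 100% (w/v) TCA dropwise to 100 µL of eluate.
2. Hold on ice for 30 minutes, then spin at 10,000 g for 10 minutes at 4°C.
3. Rinse twice with 500 µL of ice-cold acetone, spinning at 16,000 g for 5 minutes at 4°C each time.
4. Air-dry, redissolve and verify that H1 appears without +98 Da satellites.
5. Calculate shares within each histone. TCA favors H1, so signals across histones do not give original proportions.

To qualify acetone, split an H1-containing eluate between the methods, comparing input, pellets and supernatants by gel and both pellets by intact mass. Unless acetone passes, rank the candidates from TCA-precipitated material.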